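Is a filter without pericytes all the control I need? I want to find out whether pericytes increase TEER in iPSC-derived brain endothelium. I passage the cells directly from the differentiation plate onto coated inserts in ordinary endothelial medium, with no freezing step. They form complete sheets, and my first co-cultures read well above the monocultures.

That control needs a good start. Seed every insert with 10 µM Y-27632, even though your cells were never frozen. Remove it from both chambers after 24 hours, and only then place inserts over pericytes.

Without this ROCK inhibitor, a complete-looking sheet can reach just half its attainable resistance. Pericytes make up the shortfall, which resembles barrier induction.

This has been examined in few cultures, so also run both groups without the drug. If the pericyte advantage disappears because treated monocultures catch up, you were measuring recovery from replating.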